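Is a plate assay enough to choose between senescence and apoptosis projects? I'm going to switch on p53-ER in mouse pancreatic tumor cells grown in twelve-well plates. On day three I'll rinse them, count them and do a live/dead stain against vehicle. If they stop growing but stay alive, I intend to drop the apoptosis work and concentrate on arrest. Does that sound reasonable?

Before dropping anything, measure death in Matrigel alongside those plates. Kras-driven mouse lung tumor lines slow down in both formats when p53 returns, but their apoptosis is detected at 72 hours only in gel. Plastic alone would send you toward the wrong project there. For pancreatic cells this is a possibility to test, especially as reports from different labs conflict.

Embed cells in a 3:2 mix of Matrigel and DMEM/F12, and give both formats 100 nM 4-hydroxytamoxifen or vehicle. Treat cells lacking p53-ER too, and sort out toxicity first if they die. Use calcein AM and ethidium homodimer at 72 hours, then confirm apoptosis with cleaved caspase-3.

The gel might permit death, or it might only trap cells you would otherwise rinse away. So on days one, two and three, compare caspase staining over vehicle in gels, rinsed plates, and plates plus every floater, including those in spent medium.

Stay with rinsed plates if they match the gels' rise. Count floaters routinely if that closes the gap, and otherwise carry both formats forward.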